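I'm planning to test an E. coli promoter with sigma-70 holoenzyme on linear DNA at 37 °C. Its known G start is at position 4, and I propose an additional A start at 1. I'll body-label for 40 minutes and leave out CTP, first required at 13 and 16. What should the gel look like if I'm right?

Your proposal would rest on a signal turning up in a predicted place. Anything else that lands there will be taken for the thing predicted. In engineered tobacco relatives, for instance, a native compound leaves the chromatograph almost together with the drug precursor taxadiene, and can fake a rise in yield.

You'd expect 9 nucleotides from the known start and 12 from yours. However, if polymerase from the known start gets past the first C position and halts at the second, it also makes 12. You could see your predicted pattern with no upstream initiation whatever. I can't say how much your enzyme will leak, but misincorporation and contaminated stocks are reasons to check.

Until its first nucleotide is identified, the 12-mer only limits how much upstream RNA there might be. Repeat the reaction with γ-32P GTP as the sole label, omit phosphatase, and run an inactive-enzyme control. Only G-started chains should light up, so a labeled 12-mer means read-through. Use γ-32P ATP in another tube to seek positive evidence for your start.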